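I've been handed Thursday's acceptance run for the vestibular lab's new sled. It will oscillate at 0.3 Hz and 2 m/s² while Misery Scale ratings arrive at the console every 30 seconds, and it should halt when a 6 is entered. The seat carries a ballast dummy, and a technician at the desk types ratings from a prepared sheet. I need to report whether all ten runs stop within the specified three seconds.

These ratings come from a sheet, and the stopping delays come from software and brakes. With a person riding, I would worry that mild nausea at 6 could turn into vomiting within seconds, and I would either stop earlier or prepare for it. Thursday's rider is a dummy, so that concern does not apply. I'll keep the trigger at 6, subtract each entry time from the time the sled comes to rest, and report all ten delays. The sled passes if the longest is no more than three seconds.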